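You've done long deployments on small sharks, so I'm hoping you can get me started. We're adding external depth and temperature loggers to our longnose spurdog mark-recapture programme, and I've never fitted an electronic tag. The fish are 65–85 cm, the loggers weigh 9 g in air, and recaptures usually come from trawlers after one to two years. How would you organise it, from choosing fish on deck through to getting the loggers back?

I'd mount each logger with its front wire through the cartilage at the base of the first dorsal spine, since wires in the thin muscle alone can work out over months. This can hold for a year on adult common spurdog, but is unproven on your smaller species or for longer. At under 1% of body weight, 9 g is fine, so retention and returns are your main challenges.

- Choose lively, uninjured fish from short tows or longlines, skip heavily pregnant females, and hold them in flowing seawater.
- Programme loggers beforehand to last three years, sampling every two to five minutes if memory allows.
- Work in a wet cradle with the eyes covered and gills irrigated, aiming for under three minutes. Watch both spines.
- Using hollow needles and a spacing jig, pass two disinfected 0.8 mm titanium or 316 stainless wires through, one in the firm cartilage just where the spine starts and one in the muscle behind. Avoid the hard spine itself and the backbone below. Secure them over a backing plate, with silicone pads on both sides and 1 to 2 mm for growth.
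- Add your numbered tag separately so that logger loss is detectable. Record length, sex and position, and release once swimming strongly.
- Print contact details and a reward, perhaps €50 to €100, on each logger. Give crews and processors prepaid envelopes, and ask for the date, position and ideally the fish.

Budget for only 5 to 15% coming back. Get welfare approval and practise on dead bycatch first, dissecting a few to check placement. If early returns show wires cutting out, body cavity implants last better, though they need surgery and are more easily overlooked.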